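Dear student,

To count mycobacteria in tap water, microbiologists disinfect a sample, plate it and count what grows. But the treatment only thins out other bacteria. In stagnant water their survivors can make up most of the colonies, so a building can rank worst on the strength of the wrong organisms.

Chemists extracting drugs from plasma into detergent pour off the watery top layer and call the remainder extract. With enough salt, a second watery layer lies underneath and swells that volume. In both cases the total includes something foreign, in amounts that change with the conditions. Now to your question.

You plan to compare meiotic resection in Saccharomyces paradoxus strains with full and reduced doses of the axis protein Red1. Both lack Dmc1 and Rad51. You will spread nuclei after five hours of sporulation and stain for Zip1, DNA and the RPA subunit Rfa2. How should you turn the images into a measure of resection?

Summing each nucleus would be like counting every colony: it credits all RPA to resected DNA. In S. cerevisiae, RPA also forms large clumps in DAPI-poor regions, even in rad50S cells, which cannot resect their breaks. These are your stray bacteria, or your bottom layer, and they grow commoner as Red1 falls. For your species this is only a suspicion, but it would exaggerate resection in the low-dose strain.

So don't trust whole-nucleus intensity until you have looked. Stain rad50S versions of both strains. If clumps appear, use those images to define them by large area and weak DAPI, then score at least 100 Zip1-positive nuclei per strain, blind. Report clumps separately from chromosomal foci and tracks, and take tract length from a Southern blot of a break hotspot.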